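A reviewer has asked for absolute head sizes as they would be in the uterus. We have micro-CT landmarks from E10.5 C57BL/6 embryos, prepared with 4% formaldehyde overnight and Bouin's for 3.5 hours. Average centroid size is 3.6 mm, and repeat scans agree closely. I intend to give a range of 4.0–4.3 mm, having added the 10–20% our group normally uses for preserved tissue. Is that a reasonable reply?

Even the top of that range is likely to understate the heads' original size. With your Bouin's schedule, expect a linear loss near 26–27%, probably from dehydration. It happens before imaging, so agreement between scans cannot reveal it.

Use fresh centroid size = fixed centroid size / 0.735. You could write, "Measured centroid size was 3.6 mm, corresponding to approximately 4.9 mm fresh, assuming a retained fraction of 0.735." The increase is about 36%. Adding back only the percentage lost would leave you short, at about 4.6 mm.

Tell the reviewer that this assumes similar contraction in all directions, and that the factor has a narrow basis and does not hold in every lab. To check it, photograph a new litter submerged and identically positioned at dissection, after fixation, and after scanning. The final mean centroid size over the fresh mean is your own divisor.

Future samples would lose only about 2–8% in formaldehyde plus glutaraldehyde. Compare their shapes with fresh images too, because scanning in air can warp a head whose size barely changes.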